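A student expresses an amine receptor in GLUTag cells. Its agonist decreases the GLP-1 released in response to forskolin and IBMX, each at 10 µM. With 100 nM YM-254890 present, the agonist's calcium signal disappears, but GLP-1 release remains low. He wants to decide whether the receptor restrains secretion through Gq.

**Does the low release exclude Gq?**

No. YM itself suppresses forskolin/IBMX-evoked secretion in these cells, even at this dose, and could mask a rescue.

**What should he change?**

He should stimulate with the phorbol ester PMA at 300 nM, which YM spares, and verify both that sparing and the agonist's inhibition in his cells.

**Which comparison answers his question?**

He should calculate 100 × (PMA plus agonist / PMA only − 1) separately for vehicle and YM. A value closer to zero with YM points to Gq.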